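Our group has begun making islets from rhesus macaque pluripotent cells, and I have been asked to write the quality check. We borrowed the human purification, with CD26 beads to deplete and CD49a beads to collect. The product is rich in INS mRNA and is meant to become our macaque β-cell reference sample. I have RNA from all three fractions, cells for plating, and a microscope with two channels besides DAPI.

Insulin gets one channel, so my real decision is the other. Glucagon would test the depletion, and SLC18A1 would find enterochromaffin cells, but both would leave δ cells blank. In human stem-cell islets, δ cells can stay with the CD49a-bound population and account for much of its insulin-negative remainder. Abundant INS mRNA does not exclude them. The human evidence is inconsistent, and I cannot assume that it transfers to macaque, so I need to look directly. The second channel goes to somatostatin.

After confirming that both antibodies work on macaque pancreas, I will seed the cells thinly so that touching neighbors do not pass for one polyhormonal cell. I will assign about 500 cells to insulin-only, somatostatin-only, both or neither. Dividing the first two counts by total nuclei gives estimated β purity and δ carryover.

I will also run INS, GCG and SST qPCR across the three fractions. An SST peak in the CD49a+ material would support co-purification. If the δ share is sizable, the reference will be labeled as β-enriched with δ cells.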